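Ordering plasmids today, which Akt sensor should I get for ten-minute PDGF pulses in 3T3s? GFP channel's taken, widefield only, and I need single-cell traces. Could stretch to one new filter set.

I'd order a red FoxO1 translocation reporter, ideally the FoxO1-based Akt-KTR design with mScarlet or mCherry, in a lentiviral vector. It leaves the nucleus when Akt is active and works well on widefield. FoxO1-Clover is well characterized with PDGF in fibroblasts, so swap its fluorophore if you can't find a red version. Choose a construct without functional DNA binding to limit transcriptional side effects.

Also order H2B-iRFP for segmentation, and spend your filter money on Cy5, assuming you already have red.

For the first run:

- Make a stable line and sort for low to moderate expression.
- Starve for 2 to 4 hours in imaging medium with 0.1% BSA, until the reporter is nuclear.
- Image every 1 to 2 minutes at 20x, including 20 minutes of baseline, and plot the cytoplasmic/nuclear ratio.
- Try 1, 10 and 50 ng/mL PDGF-BB, with a medium-only change and 1 to 2 µM MK2206 pretreatment as controls.

In starved cells, export in the first hour after growth factor can be partly Akt-independent, though this may not apply to PDGF in 3T3s. If a transient survives both MK2206 and, separately, ipatasertib, don't count that part as Akt, and check your pulse responses by pAkt staining.

Export takes roughly 5 to 15 minutes and return is slower, so start with pulses an hour apart. PDGF also washes off poorly, which can prolong responses.

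If you need to resolve closely spaced pulses, mCherry-Akt-PH is faster, but it reports membrane lipids rather than kinase activity and is harder to quantify on widefield. Skip CFP/YFP FRET sensors, which overlap with your GFP.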